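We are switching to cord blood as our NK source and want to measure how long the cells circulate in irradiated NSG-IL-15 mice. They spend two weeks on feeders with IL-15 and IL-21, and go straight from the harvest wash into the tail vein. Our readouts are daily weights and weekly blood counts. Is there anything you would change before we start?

Early weight readings partly reflect how activated the injected cells are. Cells stimulated until harvest, even when washed, can release IFN-γ and cause sharp, donor-dependent weight loss within 48 hours. Wash yours and culture them in RPMI with 10% serum, without cytokines, for the last two to four days. Check that CD69 falls and viability holds. Host IL-15 then sustains them. Evidence is limited and may not extend to cord blood, so pilot each unit, following weight under humane endpoints, plasma human IFN-γ and three-week persistence.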